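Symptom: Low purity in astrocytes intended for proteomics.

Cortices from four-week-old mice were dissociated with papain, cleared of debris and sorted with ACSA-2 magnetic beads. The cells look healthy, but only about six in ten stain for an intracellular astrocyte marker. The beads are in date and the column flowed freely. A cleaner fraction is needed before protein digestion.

The usual first response is to run the eluate over another column. That washes out unlabelled stragglers, but anything carrying beads is captured again. At this age the likely contaminants are O4-positive oligodendroglia, which can make up a third of the fraction, probably because some express ATP1B2, the protein that ACSA-2 recognizes.

Confirm this with an O4 stain, then take these cells out of your next preparation before it meets ACSA-2 beads. Following Fc blocking, give the suspension 15 minutes with anti-O4 beads at 2–8°C. Wash, resuspend in 500 µL of cold PBS with 0.5% BSA, and load a rinsed MS column in the magnet. Collect the unbound cells along with three 500 µL rinses, and use this pool for astrocyte selection. Adding both beads together would trap the astrocytes too. Myelin removal beads are not a proven substitute, as they may miss cells with little myelin.

Purity should approach 85%, with O4-positive cells near 6%. Those figures are provisional, so check purity and recovery by depleting just half of one suspension.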